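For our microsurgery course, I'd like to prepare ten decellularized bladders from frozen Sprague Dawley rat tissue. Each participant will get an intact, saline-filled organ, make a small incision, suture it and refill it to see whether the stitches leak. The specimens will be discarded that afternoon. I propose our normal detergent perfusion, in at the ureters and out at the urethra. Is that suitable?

A thawed rat bladder that fills during perfusion retains more DNA and less collagen and glycosaminoglycan, per wet weight, than one emptied through an excised apex. That is a reason to open organs destined for grafts or matrix analysis. Your participants need an intact sac for practice, and nothing depends on its biochemical makeup, so your plan fits.

Cannulate both ureters, keep the urethra clear and run your normal detergents. Rinse thoroughly, tie off the ureters and confirm that each specimen holds saline. Go ahead with all ten uncut.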